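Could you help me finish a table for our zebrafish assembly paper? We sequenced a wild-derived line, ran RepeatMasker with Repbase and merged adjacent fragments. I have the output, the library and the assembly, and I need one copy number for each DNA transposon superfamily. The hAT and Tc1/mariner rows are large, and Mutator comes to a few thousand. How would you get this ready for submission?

Check the families before totalling them. RepeatMasker repeats whatever label the library supplies, and Repbase has carried zebrafish Mutator entries without transposase support, so that entire row could be spurious.

Translate each contributing consensus in six frames and align it with trusted transposase DDE domains, excluding the tested entries from your references. Count families whose three catalytic residues and surrounding blocks fit their superfamily, or whose termini and target site duplications tie them to a validated family. If no Mutator family qualifies, write "none confirmed" and footnote the raw number. That does not establish absence.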